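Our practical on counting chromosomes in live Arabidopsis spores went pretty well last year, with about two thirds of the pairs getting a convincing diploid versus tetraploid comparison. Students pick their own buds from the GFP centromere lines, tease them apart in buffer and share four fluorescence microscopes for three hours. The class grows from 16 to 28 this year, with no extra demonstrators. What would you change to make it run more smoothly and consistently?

I would take bud selection away from the students. Wrong staging probably explains most of last year's failures, and with 14 pairs on four microscopes there won't be time for repeated attempts.

A week ahead, find which bud size gives the clearest dots in each line, probably those with enlarged, late uninucleate microspores. Younger spores may not be labelled yet if the promoter is WOX2, and can carry one green autofluorescent dot that passes for a centromere. This may not hold in every line or setup, so check wild-type buds alongside. Calibrate the tetraploid separately because its buds are larger. On the morning, sort about four buds per genotype per pair onto damp paper in closed dishes, and spot-check each batch. Sow two or three batches a week apart so that you have plenty of young flowering plants.

Give everyone the same illustrated method: dissect the anthers into about 10 µl of buffer, tease them open, remove the debris and lower the coverslip without pressing. Have pairs confirm free, vacuolate spores on ordinary brightfield microscopes, if you have them, before using fluorescence.

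After a 20 minute introduction and 20 minutes of preparation, run four 30 minute slots, leaving 20 minutes for discussion. That gives 16 slots, two of them spare for retries. Later groups should prepare slides just before their turn and score example images while waiting. Preset the objectives and exposures, and keep one demonstrator at the microscopes. If you have cameras, students should capture short focus series and count elsewhere. If you can timetable it, two sessions of 14 would be easier still.

Ask each pair to score ten spores per coded sample, focusing through the whole nucleus, and pool the results in a class histogram. Expect five dots in spores from diploids and about ten from tetraploids. Warn them that overlapping centromeres cause undercounts, so eight or nine still supports a tetraploid parent.

Finally, show a wild-type image so that nobody counts autofluorescence, and keep a good slide and saved stacks of each genotype ready. Any pair without countable dots after ten minutes can switch to those and still finish the comparison.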